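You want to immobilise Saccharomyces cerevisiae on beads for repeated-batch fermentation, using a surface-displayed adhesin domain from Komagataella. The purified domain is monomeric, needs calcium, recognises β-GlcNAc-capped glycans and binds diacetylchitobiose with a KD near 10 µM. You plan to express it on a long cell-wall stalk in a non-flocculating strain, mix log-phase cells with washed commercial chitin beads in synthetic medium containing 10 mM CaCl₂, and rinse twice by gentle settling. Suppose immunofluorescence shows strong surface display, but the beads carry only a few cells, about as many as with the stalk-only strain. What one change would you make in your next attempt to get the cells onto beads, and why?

The adhesin is strongly displayed, yet it adds nothing to binding over the stalk alone. Staining shows that the protein is accessible to antibody, although it does not establish folding. The tempting reading is that chitin must be a suitable ligand because diacetylchitobiose binds, so the cells simply need more calcium, more time or gentler handling.

If those adjustments all left the beads bare, the likeliest explanation would lie in what the domain recognises. A preference for β-GlcNAc-capped glycans suggests a pocket that takes the terminal, non-reducing sugar, probably with calcium coordinating its free hydroxyls. Every diacetylchitobiose molecule offers such an end. A chitin chain offers only one among hundreds or thousands of residues, and many ends will be buried in fibrils or in pores that a yeast cell cannot enter.

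That shortage would matter at this affinity. A single 10 µM interaction should be short-lived, so holding a cell requires many simultaneous bonds within a small contact patch. Abundant adhesin cannot provide that avidity if the opposing surface has hardly any ends.

The other explanations fit less well. Calcium at 10 mM should be ample, even allowing for some complexation by the medium. The long stalk should clear the wall, and settling is already a mild wash. Glucose competition or acidic medium could weaken binding, but selectivity for GlcNAc argues against the first, and a yeast surface protein should tolerate moderate acidity. Misfolding remains possible, although this domain comes from another yeast and has passed through secretory quality control.

I would replace the chitin with agarose beads densely coated with β-linked GlcNAc, attached through the anomeric position by a spacer so that each sugar presents a free non-reducing end. Everything else would stay the same, including the stalk-only comparison, which will show whether any new attachment depends on the adhesin. I am fairly confident that scarce accessible ends are the main obstacle, though that remains an inference until the new beads hold cells.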